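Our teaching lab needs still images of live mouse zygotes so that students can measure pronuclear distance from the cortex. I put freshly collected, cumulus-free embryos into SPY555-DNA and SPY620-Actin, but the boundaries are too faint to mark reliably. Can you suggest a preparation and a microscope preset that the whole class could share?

These images arise when dye reaches and binds DNA and actin, so brightness depends on labeling as well as illumination. Although the zona pellucida is porous to small molecules, stripping it reportedly improves labeling considerably.

Before staining, hold the zygotes under observation in acid Tyrode's until the zona just dissolves, then promptly and gently rinse through several KSOM drops. Build the preset on stripped embryos, because one made on intact embryos may saturate them. Support is limited to one laboratory, so compare both preparations at equal, unsaturated settings before class.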